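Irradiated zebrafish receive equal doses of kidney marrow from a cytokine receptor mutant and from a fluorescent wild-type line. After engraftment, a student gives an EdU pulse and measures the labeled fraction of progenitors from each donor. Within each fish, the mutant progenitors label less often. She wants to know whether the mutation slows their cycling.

**Why does the usual within-fish subtraction fall short?**
It assumes that wild-type progenitors are unaffected. Beside weak competitors, they may obtain more growth signals and cycle faster, creating much of the difference themselves.

**What should she add?**
She should transplant wild-type sibling marrow with the same fluorescent preparation in parallel, matching dose, ratio and fish numbers.

**Which comparisons answer her question?**
She should estimate mutant minus sibling labeling, then the difference between their fluorescent partners, each with a confidence interval across fish. Merely subtracting the control gap would leave these two changes combined.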